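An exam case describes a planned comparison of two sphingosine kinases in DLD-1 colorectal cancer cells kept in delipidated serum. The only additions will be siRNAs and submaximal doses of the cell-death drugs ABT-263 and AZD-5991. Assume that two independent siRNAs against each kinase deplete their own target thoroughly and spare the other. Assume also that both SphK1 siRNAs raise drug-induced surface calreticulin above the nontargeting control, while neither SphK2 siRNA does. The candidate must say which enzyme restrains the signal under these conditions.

1. When does such an experiment leave the enzyme's identity unclear?

It does so when the evidence is a micromolar dose of the inhibitor PF-543, which blocks both kinases. One then tests 100 nM in ordinary and lipid-stripped serum and confirms by knockdown.

2. Does that difficulty arise here?

It does not, because no kinase inhibitor is used. Each enzyme is removed separately, with verified depletion and agreement between independent siRNAs.

3. What should the candidate conclude?

The candidate should take the result at face value and name SphK1 as the restraint under these conditions.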